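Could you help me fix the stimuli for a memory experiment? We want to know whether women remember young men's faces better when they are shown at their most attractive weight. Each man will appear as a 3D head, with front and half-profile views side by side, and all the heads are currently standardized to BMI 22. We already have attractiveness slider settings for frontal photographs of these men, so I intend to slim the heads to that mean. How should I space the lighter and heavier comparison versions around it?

Settle the center first, because preferred weight depends strongly on display format. Expect two-view 3D heads to look best about 1.4 BMI units heavier than frontal photographs, enough to cancel the slimming from 22. Your heavier comparison could otherwise be the most attractive version.

Take the photograph mean plus 1.4 as a provisional center. That offset rests on a few young white male faces, so have pilot raters adjust both formats in randomized blocks and average their 3D-minus-photograph differences. Substitute that value, then space your comparisons equally on either side.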